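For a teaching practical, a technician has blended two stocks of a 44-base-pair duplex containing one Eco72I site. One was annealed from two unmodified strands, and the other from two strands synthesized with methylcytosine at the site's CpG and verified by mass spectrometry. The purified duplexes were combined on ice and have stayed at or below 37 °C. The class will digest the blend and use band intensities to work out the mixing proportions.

The cut fraction directly gives the share of unmethylated stock, as follows from considering which molecules can yield product.

In general, a sample contains unmethylated, hemimethylated and fully methylated fractions, N, H and F, which sum to one. A complete digest cuts all of the first, a share h of the second and almost none of the third. Its cut fraction is approximately

C = N + hH.

The second term causes ambiguity when DNA has been copied from a methylated template or incompletely methylated by an enzyme, because Eco72I can cut roughly half of the molecules methylated on one strand.

Here, each stock was annealed separately from strands of matching methylation state. The blend has stayed well below the melting temperature of a duplex this long, so the strands retain their partners. Thus H is effectively zero, leaving

N = C and F = 1 − C.

There is no need to measure h, and the ordinary procedure applies.

1. Set aside some undigested blend. Digest another aliquot, and each pure stock, with 1.8 units of Eco72I per pmol for 16 hours at 37 °C.

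2. Run all four samples on a native polyacrylamide gel that separates the products from the full-length duplex. Stain and image it without saturating the bands.

3. Confirm that the unmodified stock is completely cut and the methylated stock is essentially intact. If unmodified DNA survives, correct the digestion and repeat it, since those survivors would be counted as methylated.

4. Subtract background in the blend's lane, then divide the summed product signal by the total signal to obtain C. Include both products, because the stain reports approximately the mass of DNA.

5. Report C as the unmethylated proportion and 1 − C as the fully methylated proportion. If a quarter were cut, for example, the blend would contain one part unmethylated duplex to three parts methylated duplex.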